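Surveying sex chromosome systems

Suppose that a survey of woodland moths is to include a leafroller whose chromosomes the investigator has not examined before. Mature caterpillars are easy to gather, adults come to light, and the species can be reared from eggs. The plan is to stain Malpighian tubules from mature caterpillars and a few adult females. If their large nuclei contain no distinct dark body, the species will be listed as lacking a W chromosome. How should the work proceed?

Large nuclei alone cannot support that listing. A moth can carry a W and show little sign of it late in development. Female *Lobesia botrana* have one clear body as third instars, a tiny body or none visible in the highly polyploid nuclei of fifth instars, and several smaller bodies as adults. *Grapholita funebrana*, in the same family, retains a single large body. Even members of one genus differ, so the leafroller must be assessed in its own right.

First, rear some larvae from eggs and sample them young. This is the most useful change to the plan. The third instar works well in *L. botrana* and is a sensible starting point, although the best stage may differ in the leafroller.

Second, remove the tubules, fix them briefly in Carnoy fixative, and stain with 1.5% lactic acetic orcein. Search the oval nuclei of lower ploidy. Include independently sexed larvae of the same age, since a blank slide says nothing about the W unless it came from a female.

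Third, test mature caterpillars before using them. Select about 20 of each sex by their ovaries or testes, conceal their identities, and score about 30 tubule nuclei from each. Accept this stage for sexing only if the scores fall into two distinct groups that match the gonads. Failing that, direct inspection of each caterpillar's gonads is the natural alternative to try.

Finally, read the stages together. A body present in young females and absent from young males is evidence for a W, however blank the older nuclei appear. If young females also lack one, the question needs chromosome preparations from both sexes.

For this leafroller, therefore, set up a rearing and leave the W entry open until young females have been examined.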